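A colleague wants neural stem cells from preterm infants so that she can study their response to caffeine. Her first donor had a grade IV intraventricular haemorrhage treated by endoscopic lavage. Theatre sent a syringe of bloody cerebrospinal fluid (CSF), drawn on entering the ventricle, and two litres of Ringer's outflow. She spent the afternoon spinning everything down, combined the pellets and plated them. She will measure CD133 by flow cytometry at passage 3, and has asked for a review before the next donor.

The step to change is combining the pellets. She should grow her cells from the entry syringe alone. Harvesting everything feels economical, but lavage gives cultures in which only about a quarter of the cells carry CD133, against roughly two thirds for undiluted CSF. That gap is present after three passages, so she cannot count on the medium to close it. Her pooled culture will probably be less pure than it could have been, and should be labelled as mixed.

For the next donor, she should proceed as follows.

1. Have the surgeon draw CSF into a 50 mL syringe on the outflow channel, with minimal suction, before any Ringer's solution enters. Cap it and mark it as the first draw.
2. Promptly centrifuge this sample by itself at 370 × g for 10 minutes. Any backup lavage gets its own tubes and flasks.
3. Resuspend in DMEM/F12 with N2, B27, nonessential amino acids, antibiotics, 2 µg/mL heparin, 20 ng/mL each of EGF and FGF2, and 10 ng/mL LIF. The red cells can stay.
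4. Plate on Matrigel or poly-L-ornithine/laminin, trying several densities because no starting density is established.
5. Change the medium at 24–48 hours and look for small aggregates among the erythrocytes.
6. Reseed at 12,000 cells/cm² at each passage, allowing about four days per doubling.
7. At passage 3, measure CD133 and confirm that CD45 is absent. Most cells should express SOX2, nestin and NKX2.1, with little PAX6. Some CD34 is normal.
8. If the caffeine assay needs higher purity, sort magnetically for CD133 after expansion.

Donors vary widely, and the evidence for this preference is thin and confined to preterm grade IV haemorrhage. She can check it by growing both fluids separately from the same infants and staining them at the same passage.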